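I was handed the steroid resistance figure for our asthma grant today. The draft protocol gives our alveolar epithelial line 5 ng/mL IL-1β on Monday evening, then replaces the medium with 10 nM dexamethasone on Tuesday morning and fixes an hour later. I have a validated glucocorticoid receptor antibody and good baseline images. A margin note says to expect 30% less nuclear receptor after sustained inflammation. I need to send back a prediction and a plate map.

First I need to know what is in the well on Tuesday. As drafted, it is steroid without cytokine. The 30% drop belongs to cells that get IL-1β overnight and during the challenge, so I can't borrow it. My prediction for this draft is roughly 100% of steroid alone.

I'm tempted to think that a whole night's effect must last one more hour, perhaps through receptor depletion. But depletion is modest at this dose, and slow onset doesn't guarantee slow recovery. I'll put IL-1β into the dexamethasone medium and predict about 70% for that arm.

The map needs four steroid arms, with cytokine on neither day, Monday only, Tuesday only and both days. Tuesday only should also sit near 100%. I'll add vehicle and cytokine-only wells and change every medium identically.

With steroid alone scaled to 100, I'll estimate (both − Monday only) − (Tuesday only − neither) across independent repeats. A negative value would indicate more than additive inhibition. The evidence behind my predictions is thin, so I'll check the Monday-only confidence interval before ruling out a small lasting deficit.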